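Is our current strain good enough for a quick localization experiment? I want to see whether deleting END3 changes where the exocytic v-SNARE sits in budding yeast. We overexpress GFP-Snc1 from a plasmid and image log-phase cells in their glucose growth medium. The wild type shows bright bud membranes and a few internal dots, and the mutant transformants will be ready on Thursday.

Most people would simply compare GFP-Snc1 in the two strains, and that is right here. Switching to Snc2 matters at low expression during acetate starvation, when Snc1 turns diffuse although Snc2 still marks the trans-Golgi network. Your cells are growing and overexpress the reporter, so keep it. Image both strains with identical settings, match bud sizes, and divide background-corrected bud membrane intensity by mother membrane intensity. Impaired endocytosis should spread Snc1 around the cell surface and bring that ratio closer to one.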